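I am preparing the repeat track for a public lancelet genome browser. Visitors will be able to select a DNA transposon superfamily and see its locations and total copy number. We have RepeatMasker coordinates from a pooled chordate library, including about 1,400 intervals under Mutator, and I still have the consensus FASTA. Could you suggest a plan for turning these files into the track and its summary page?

Build a table of evidence for each family before you build the track. Loading the output directly would publish the library's classifications as findings, and a single misclassified consensus would mislabel every interval it matches. Begin with Mutator, since that name has been attached to lancelet and vertebrate repeats without transposase support.

1. Extract the relevant consensuses and translate both strands in all three frames.
2. Compare them with well-established Mutator, hAT, P and other transposases. None of your candidates should serve as a reference.
3. Fit promising translations into a curated catalytic domain alignment. Accept the name only when the DDE residues and their flanking conserved blocks agree with that superfamily. Use a maximum-likelihood tree for borderline sequences that align.
4. Admit noncoding families only when matching termini and target site duplications tie them to an accepted family.

Calculate the summary totals from accepted families. Display everything else in an "unconfirmed" layer, since some may be true elements that have lost their transposase. If no Mutator family survives, the page should read "none confirmed", with the 1,400 raw matches explained beneath it.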